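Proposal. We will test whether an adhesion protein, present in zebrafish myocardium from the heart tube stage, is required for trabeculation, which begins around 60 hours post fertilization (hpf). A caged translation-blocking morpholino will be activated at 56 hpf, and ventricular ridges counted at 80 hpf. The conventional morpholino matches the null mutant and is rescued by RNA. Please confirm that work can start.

Review. Specificity, the customary objection to morpholinos, is reasonably covered by the mutant match and rescue. My reservation is that the design equates the end of synthesis with the end of activity. These are separated by however long existing molecules last. Adhesion complexes assembled before 56 hpf may well support trabeculation four hours later, so normal ridges could be misread as showing that the protein is unnecessary.

Uncaging can have to precede an event by almost a day. Photoreceptor polarity proteins need irradiation near 30 hpf for differentiation at 52, and a ten-hour interval is largely ineffective, probably because the protein clears slowly. Whether the heart behaves likewise needs checking.

Please begin with a pilot centred on 38 hpf, a 22-hour lead, flanked by 32, 44 and 50 hpf and accompanied by injected, unirradiated siblings. Stain hearts at 60 hpf, and proceed with the latest activation that removes the protein while sparing looping and contraction.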